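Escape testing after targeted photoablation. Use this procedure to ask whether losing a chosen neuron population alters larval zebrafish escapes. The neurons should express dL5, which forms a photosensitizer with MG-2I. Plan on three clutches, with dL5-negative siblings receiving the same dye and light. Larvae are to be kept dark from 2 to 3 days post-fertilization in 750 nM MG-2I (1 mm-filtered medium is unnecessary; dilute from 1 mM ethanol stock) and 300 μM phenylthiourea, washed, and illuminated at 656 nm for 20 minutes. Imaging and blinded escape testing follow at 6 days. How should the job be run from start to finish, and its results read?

Let's start with what we would see if nothing died. Signal from the dL5–dye complex could disappear through washout or bleaching alone, so we need a fluorescent protein marker in the targets. Even if that marker were oxidized, survivors would have three days to replace it. Missing cell bodies at day 6 are therefore good evidence of loss.

Could phenylthiourea hide an effect by scavenging singlet oxygen? At 300 μM, even a generous rough rate constant of ten million per molar per second gives 3,000 per second, against about 250,000 for decay in water. That is negligible. Its developmental effects, like any from the 0.075% ethanol or the light, are shared by our control siblings.

Escapes also depend on hearing or touch, muscle and neighboring circuits, so could we be measuring collateral injury? Singlet oxygen travels only a fraction of a micrometer, and unbound MG-2I is a poor photosensitizer. Damage should stay largely within expressing cells.

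So we run it as planned. We sort each clutch by marker, incubate both genotypes in dye and phenylthiourea in darkness from day 2 to day 3, wash, and promptly illuminate for 20 minutes near 28 °C. Since irradiance isn't specified, we set it beforehand on a few larvae by checking cell loss. We keep some unilluminated positives as our cell-count and transgene reference, then raise everyone in fresh medium. On day 6 we note swim bladders and spontaneous swimming, and film escapes at about 1,000 frames per second with well-spaced stimuli, scoring probability, latency and bend kinematics. We image afterward so that anesthesia cannot affect behavior.

If the cells are gone and escapes differ from treated negative siblings, we conclude that the population contributes to escape. Cell loss with normal escapes means it is dispensable under these conditions, allowing for three days of compensation. If the cells remain, normal escapes tell us nothing about their role.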